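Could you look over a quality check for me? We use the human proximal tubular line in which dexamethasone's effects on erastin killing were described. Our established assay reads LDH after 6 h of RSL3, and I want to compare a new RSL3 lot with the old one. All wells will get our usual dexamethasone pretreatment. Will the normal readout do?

The natural choice is to run both lots side by side at your usual endpoint, and that is right here. Extra times matter when judging dexamethasone's effect on erastin, since it increases death in these cells at 16 h and reduces it at 24 h. You are comparing RSL3 lots at 6 h, an endpoint the steroid leaves unchanged in this line.

Prepare matching dilutions with your normal controls, and express LDH relative to the lysed total. Read once at 6 h, and accept the lot if it meets your usual tolerance.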